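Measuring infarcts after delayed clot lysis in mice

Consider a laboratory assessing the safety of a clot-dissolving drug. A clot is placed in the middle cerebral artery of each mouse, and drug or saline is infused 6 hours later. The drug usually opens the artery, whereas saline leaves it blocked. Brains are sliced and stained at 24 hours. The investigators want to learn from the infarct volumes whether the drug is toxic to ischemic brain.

These two groups cannot settle the question, because they differ in reflow as well as drug exposure. An artery that stays blocked does not necessarily produce the largest infarct. In spontaneously hypertensive rats, expect snare release at 2 to 4 hours to match permanent occlusion, but release at 6 hours to give about 1.5 times that volume at 24 hours. An early plateau shows only that reflow has stopped helping.

The evidence is limited and laboratories disagree, so establish whether and when this happens in your mice.

1. Using a mechanical occluder, pilot permanent occlusion against release at the time the drug would restore flow.
2. In that model, compare drug with vehicle after identically timed release, retaining a permanent group.
3. Confirm reflow visually, match anesthesia and feeding, and check glucose before release.
4. At 24 hours after onset, sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Report swelling separately, since residual edema may still contribute.

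An excess in reopened vehicle mice over permanently occluded mice points to reflow. A further excess with treatment points to the drug.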